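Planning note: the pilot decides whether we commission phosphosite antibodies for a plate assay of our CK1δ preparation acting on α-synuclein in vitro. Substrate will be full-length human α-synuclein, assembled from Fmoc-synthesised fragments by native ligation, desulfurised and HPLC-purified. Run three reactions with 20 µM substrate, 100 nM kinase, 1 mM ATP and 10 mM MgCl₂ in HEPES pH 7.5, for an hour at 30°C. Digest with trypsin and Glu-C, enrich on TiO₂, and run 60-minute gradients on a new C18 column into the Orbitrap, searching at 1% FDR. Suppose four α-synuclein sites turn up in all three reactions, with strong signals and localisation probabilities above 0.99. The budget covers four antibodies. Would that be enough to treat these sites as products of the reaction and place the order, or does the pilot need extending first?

The obvious gap is that there is no reaction without kinase or ATP, so I'd ask what that control could reveal. Usually it catches phosphate already on the substrate. Yours is chemically synthesised and has never been in a cell, and neither ligation nor desulfurisation is a plausible route to phosphorylated serine, threonine or tyrosine. Carryover from earlier phosphorylated samples is also hard to credit with a new column and strong signals in every reaction.

Could synthesis leave something that mimics phosphate? Sulfonation adds almost the same mass and can occur during Fmoc deprotection, but it arises mainly from arginine protecting groups, and human α-synuclein has no arginine. Sulfate also tends to fall off during fragmentation, which fits poorly with confident localisation. False identifications or misplaced sites are similarly unconvincing when the same four recur with probabilities above 0.99 on one small, known protein.

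A contaminating kinase could in principle contribute, but your assay is of this preparation, so its products would still be the ones you want to measure. A control without enzyme wouldn't distinguish the two activities anyway. Finally, TiO₂ enrichment means that strong signals don't establish high occupancy, so the sites may give unequal signals on a plate. That bears on the enzyme dose and incubation time you choose during assay development, but it doesn't change where the phosphate came from, and with four sites and four antibodies you have no ranking to make.

With that result, I would be highly confident that all four sites are products of the reaction. The pilot doesn't need extending, and you can place the order.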